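Why might leaving out something essential change nothing?

Tobacco cell extract can put the unnatural amino acid azido-phenylalanine into protein without the engineered enzyme meant to load it onto transfer RNA. The plant's own enzymes probably do the loading, so even a dead enzyme preparation seems to work.

Bacteria lacking a metabolic pathway can support mosquito larvae as well as normal bacteria do, if added in huge numbers. Larvae digest the inoculum, which probably provides the missing nutrients. A small inoculum exposes the defect.

In both, the omitted contribution seems to arrive by another route.

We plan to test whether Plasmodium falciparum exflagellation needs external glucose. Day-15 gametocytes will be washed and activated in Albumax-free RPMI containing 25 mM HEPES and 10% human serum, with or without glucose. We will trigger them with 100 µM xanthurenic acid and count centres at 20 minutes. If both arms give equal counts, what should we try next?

Both arms share a biological ingredient of undefined composition. If it carries the factor being tested, the deprived arm is never deprived.

| System | Omitted | Other source |
|---|---|---|
| Extract | Loading enzyme | Probably plant enzymes |
| Larvae | Pathway products | Probably the inoculum |
| Gametocytes | Glucose | Serum |

Serum at 10% brings about 500 µM glucose, and exflagellation saturates near 300 µM. Equal counts would make a real requirement look absent.

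As with the inoculum, reduce the source. Eliminating serum makes exflagellation erratic even with ample glucose, apparently because another serum component is needed. Use 0.1%, which contributes about 5 µM glucose against a half-maximal requirement near 100 µM.

Add 10 µL serum per 10 mL glucose-free RPMI, split it, and give half 2 g/L glucose. Wash three times, briefly, at 37°C in the matching medium, then activate in it at room temperature. Expect full exflagellation with glucose and none without.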